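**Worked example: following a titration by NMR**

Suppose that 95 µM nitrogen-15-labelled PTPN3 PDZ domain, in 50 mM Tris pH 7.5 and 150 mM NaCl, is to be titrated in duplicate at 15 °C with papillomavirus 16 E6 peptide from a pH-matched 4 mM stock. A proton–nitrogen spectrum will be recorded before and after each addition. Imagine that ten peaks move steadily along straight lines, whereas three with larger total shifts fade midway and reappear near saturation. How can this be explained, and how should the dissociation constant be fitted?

The appearance of each peak depends on how the exchange rate, kex = kon[L] + koff, compares with its own frequency difference between free and bound states. When exchange is much faster, the peak stays sharp at the population-weighted position and moves along a straight line. With a larger difference, the same exchange rate approaches the intermediate regime. Broadening grows roughly with the square of that difference and is strongest when both states are well populated, so the peak fades partway through and returns near saturation.

A second binding mode or aggregation could also remove peaks. However, aggregation would weaken signals broadly and would be unlikely to reverse with more peptide, while a substantially populated third state would often bend the trajectories. Straight paths, with fading confined to the largest shifts, favour a single binding event. Buffer-driven shifts should be minor because the stock is pH-matched.

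Ligand depletion does matter to the choice of equation, since 95 µM protein is probably comparable to or above the dissociation constant. Dilution is modest but should be included: five equivalents requires about 12% added volume. If Kd were only a few micromolar, the curve would be nearly stoichiometric and the estimate poorly bounded below, which the fitted confidence interval would reveal.

The pattern is therefore consistent with ordinary one-site binding, with ten peaks in fast exchange and three in intermediate exchange. The ten should be fitted globally with one Kd and a separate maximum shift for each, using Δδ = Δδmax × {(P + L + Kd) − √[(P + L + Kd)² − 4PL]}/(2P), where P and L are the dilution-corrected total concentrations. Combined shifts can be calculated as √[ΔδH² + (0.15ΔδN)²]. The three fading peaks should be left out of this fit because their intermediate positions need not track occupancy, but they remain useful for mapping the site and estimating koff by line-shape analysis.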